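Bench experience is that most mouse pups about 13 days old freeze on entirely clean bedding instead of approaching their anesthetized mother. A clean cage, the obvious way to control odors, can therefore hide group differences or make immobility look like weak attachment.

Your best bet is to mix in soiled home-cage bedding. About nine in ten normally reared pups approach on this mixture. It is workable, but its advantage over clean bedding rests on bench experience, and the ratio is not shown to be the best.

The cause of the freezing is unknown. Unfamiliar surroundings may suppress movement, or pups may be reacting to handling or bright light.

Reserve enough bedding from each litter's own cage, matching the sampling location and days since cage change across litters. For a standard mouse cage, mix 30 cc of soiled bedding with 100 cc of clean corncob and spread it evenly. Position the anesthetized mother consistently, start each pup alone at one end, and record from overhead for five minutes. Keep the mother and waiting pups warm. Between pups, clean and dry the cage and lay fresh mixture made from that litter's bedding.

Define zones along the mother's belly and back. Score entry into either zone, latency, time in the zones and mean distance to the nearer one. Even on the mixture, expect half to three quarters of pups reared with limited bedding not to approach. They may stay in place or move away, so score immobility separately. Keep pups that never arrive as censored observations, and account for litter in the analysis.

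These expectations apply to 13-day-old C57BL/6J pups in five-minute trials on corncob, under room light of about 600 lux, with a urethane-anesthetized mother. Check before relying on them at other ages or in other strains or species. Rat pups of this age can be tested without soiled bedding in 30-minute trials. That isn't a like-for-like comparison, so trial length or other procedures could explain the difference as well as species. If nest odor is your question, treat bedding as an experimental variable.

If your animals differ from these or you need a clean floor, randomly assign control littermates from several litters to clean or mixed bedding in one session, with the mother present, and score immobility and approach over five minutes. Keep the mixture if it reduces freezing, omit it if pups approach well on both, and revisit the bedding before lengthening the trial if they freeze on both.

By default, test each litter on 30 cc of its own soiled bedding mixed with 100 cc of clean corncob, and report immobility alongside approach.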